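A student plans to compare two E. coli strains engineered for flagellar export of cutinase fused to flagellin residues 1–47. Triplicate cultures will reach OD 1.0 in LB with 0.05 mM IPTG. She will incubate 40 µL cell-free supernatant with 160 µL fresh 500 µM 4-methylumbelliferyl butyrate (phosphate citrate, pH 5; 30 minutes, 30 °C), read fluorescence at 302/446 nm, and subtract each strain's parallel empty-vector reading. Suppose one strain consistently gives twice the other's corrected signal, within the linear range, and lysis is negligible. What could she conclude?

A cutinase molecule is made in the reducing cytoplasm, threaded unfolded through the flagellar channel, and released into LB. It bypasses the periplasmic machinery that would form its disulfides, so it must fold and oxidize in the medium, and some molecules may never become active. To create a twofold difference, however, the active fraction would have to be twice as high for one strain. The same fusion enters the same aerated broth and is harvested at the same density, making that unlikely unless growth times or waits before assay differ greatly.

The folded enzyme then stays in the supernatant as the cells are removed and is diluted fivefold into pH 5 buffer. Thirty minutes at 30 °C is mild treatment for cutinase. It works below its optimal pH, but equally so in both samples, while the acidity slows spontaneous substrate hydrolysis. The released 4-methylumbelliferone is mostly protonated, which would weaken the signal with the usual excitation near 365 nm. At 302 nm, however, the neutral form absorbs and still emits near 446 nm, so the readout is suitable.

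The substrate also meets broth components and any host esterases. With negligible lysis, little cellular esterase should be present, and each strain's empty-vector subtraction removes its contribution along with broth fluorescence and spontaneous hydrolysis. To explain the result, expressing the fusion would have to induce extra extracellular host activity in one strain equal to the other's entire corrected signal, which is implausible.

She can conclude that one strain has accumulated about twice as much active extracellular cutinase at the same cell density, most reasonably reflecting about twice the secretion yield. This comparison does not give the absolute protein mass or reveal whether the advantage comes from greater expression, more export machines or faster export through each.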